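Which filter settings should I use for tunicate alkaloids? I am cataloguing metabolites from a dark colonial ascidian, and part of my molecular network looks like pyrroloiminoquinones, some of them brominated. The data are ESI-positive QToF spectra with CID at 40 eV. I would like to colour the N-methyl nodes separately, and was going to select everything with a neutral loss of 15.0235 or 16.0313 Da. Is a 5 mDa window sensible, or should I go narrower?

Best answer: No window will make that filter reliable. Those masses correspond to •CH₃ and CH₄, and this ring system can release both even when it carries no methyl, as makaluvamine I does. The core appears to rearrange, though the mechanism is unknown. Your false hits would therefore have perfectly correct masses.

Colour the nodes by what the intact ion and its core contain. Begin by checking known compounds to see how far your masses read high or low. Next, give each node a likely class. Look for HCN and CH₃NO losses for unbranched makaluvamines, CO losses for similarly small damirones, m/z 249–251 for discorhabdins, and approximately 211.04 for tsitsikammamines.

Then comes the test that matters most. Relative to the methyl-free parent in that class, the precursor must gain CH₂ (14.0157 Da), and the fragments that keep the core must gain it too. Useful pairs are 188.0818 and 202.0975 for the protonated makaluvamine core, and roughly 145.03 and 159.05 for tsitsikammamines.

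For your brominated nodes, add 77.9105 Da for each bromine the ion keeps. With one bromine, the makaluvamine pair becomes about 265.992 and 280.008. Also consider whether the carbon is an O-methyl, an S-methyl or a leftover piece of side chain. Unmethylated makaluvamine D, for instance, reaches m/z 201 by losing •C₇H₇O.

Use three colours. "Putative N-methyl" needs a consistent formula and shifted fragments, or a matching N-methyl reference spectrum. "Putatively unmethylated" needs equivalent support for a methyl-free compound, whatever it loses. "Unassigned" covers the remainder, including nodes with only a methyl loss.

This is not a validated classifier, as it comes from mainly putative identifications on a single instrument at a single energy. See whether it separates makaluvamine I and A standards in your hands. Skip intensity cutoffs unless several methylated and methyl-free standards of one class fall clearly apart. Discorhabdins have no established N-methyl marker, and putative 16,17-dehydro tsitsikammamines lack these diagnostic ions. To say where a methyl sits, you need NMR or a standard that co-elutes and fragments identically.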